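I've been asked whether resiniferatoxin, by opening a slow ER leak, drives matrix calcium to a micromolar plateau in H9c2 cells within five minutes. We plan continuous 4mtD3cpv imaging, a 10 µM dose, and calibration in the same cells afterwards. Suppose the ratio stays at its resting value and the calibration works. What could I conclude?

A flat trace from a weak input makes me pause, because a detector can overlook changes near the bottom of its range. This sensor does miss the slight matrix rise from this leak, probably because reuptake keeps calcium near its resting 0.1 µM. Showing that any calcium arrives would call for mito-R-GECO1.

But my question concerns a micromolar plateau. With a Kd near 0.6 µM, 4mtD3cpv would go from mostly empty to more than half occupied, which would be obvious. A small rise may well go unseen, but anything small enough to hide falls far short of that plateau.

I'll keep 4mtD3cpv and run the plan as written. A flat trace would let me report that this dose produces no micromolar plateau within five minutes.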